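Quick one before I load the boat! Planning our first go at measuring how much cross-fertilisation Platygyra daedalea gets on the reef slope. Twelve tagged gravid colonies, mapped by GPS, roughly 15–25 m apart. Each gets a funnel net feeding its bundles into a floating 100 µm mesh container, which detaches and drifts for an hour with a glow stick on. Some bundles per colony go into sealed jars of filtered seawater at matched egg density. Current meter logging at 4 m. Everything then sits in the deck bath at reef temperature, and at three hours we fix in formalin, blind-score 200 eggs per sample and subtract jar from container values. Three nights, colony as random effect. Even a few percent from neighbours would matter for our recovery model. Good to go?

A cleaving egg shows that development has started, but does not identify the father. Platygyra daedalea bundles contain both eggs and sperm, and although self-fertilisation is generally limited, it cannot be assumed negligible when a few percent matters. The subtraction works only if jars and containers would give the same cleavage rate with no neighbours spawning.

That equality is doubtful. Sperm pass freely through 100 µm mesh, so a drifting container rapidly loses its colony's own sperm, while a sealed jar keeps them concentrated around the eggs for three hours. Matching egg density does not match this exposure. Jars could therefore show more selfing, giving a negative difference without neighbours and concealing real crossing when it occurs. As a rough illustration, five percent selfing in jars would cancel one percent selfing plus four percent crossing in containers. Oxygen depletion in jars could instead suppress cleavage, so they are not even a dependable upper limit.

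The deck bath creates a separate problem if the mesh containers stand in common water. Sperm carried aboard with one sample could reach another colony's eggs while both remain viable, producing crosses that never happened on the reef. Sealed jars would escape this exposure. Scoring time is less worrying, since eggs fertilised during the drift should generally have begun cleaving by three hours. The mesh should also retain the eggs, which are roughly 300 to 400 µm across.

The trip should proceed with two changes. First, replace the subtraction with parentage testing: rear a portion of each container's embryos to larvae, preserve them in ethanol with maternal tissue, and multiply container fertilisation by the fraction carrying non-maternal alleles, recognising that poorer survival of selfed embryos could inflate that fraction. Second, rinse each retrieved sample into its own watertight vessel of sperm-free seawater. The exposure mismatch is almost certain, and although its effect is uncertain, it could plausibly erase the signal sought.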